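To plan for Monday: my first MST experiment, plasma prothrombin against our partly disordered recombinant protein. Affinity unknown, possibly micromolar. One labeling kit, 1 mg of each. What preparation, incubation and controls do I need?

I'd label the prothrombin and titrate your protein, since labeling could disturb a disordered binding region. Label about 100 µg, first exchanging out any Tris if the kit is amine-reactive. Remove free dye and aim for 0.5 to 1 dye per protein. Reverse the roles if your protein aggregates when concentrated.

Put both in 20 mM HEPES pH 7.4, 150 mM NaCl, 2 mM calcium chloride and 0.05% Tween-20, and spin for ten minutes. Check the labeled protein alone for adsorption, switching to coated capillaries if peaks are distorted. Then make 16 twofold dilutions in 10 µL and add 10 µL of labeled prothrombin, for 20 nM final and a top partner concentration of 50 to 100 µM.

Incubate for 15 minutes in the dark and read at 25°C on medium MST power. Avoid overnight incubation, because traces of thrombin or Xa can clip disordered proteins. Compare your protein with and without prothrombin on a gel afterward, and pretreat the prothrombin with PPACK if it is cleaved.

Include dye alone with your top concentration, an unrelated protein as titrant, and competition with unlabeled prothrombin. If initial fluorescence varies by more than about 20%, check for adsorption or quenching before fitting. Run one pilot before three independent series, and report only a lower limit for KD if there is no plateau.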